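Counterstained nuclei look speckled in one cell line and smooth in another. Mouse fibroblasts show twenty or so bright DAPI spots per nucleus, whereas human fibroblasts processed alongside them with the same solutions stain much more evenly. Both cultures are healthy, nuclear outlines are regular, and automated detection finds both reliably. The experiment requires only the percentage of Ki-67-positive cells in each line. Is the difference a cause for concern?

No, this is a normal species difference. The mouse spots are chromocenters, clusters of AT-rich major satellite DNA that bind DAPI strongly. Human fibroblasts lack such prominent clusters and look smoother. Since both are detected reliably, go ahead and count.

- Use DAPI only to outline and count nuclei, then score mean Ki-67 intensity within each outline. The Ki-67 pattern varies through the cell cycle and need not match between lines.
- Set the positive threshold for each line against its own negative cells, ideally a serum-starved or contact-inhibited sample.
- Confirm that the antibody recognizes both species, since the common human clone MIB-1 is unsuitable for mouse.

About 500 cells per replicate is plenty. Compare the lines at similar confluence, because crowding lowers the positive fraction.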